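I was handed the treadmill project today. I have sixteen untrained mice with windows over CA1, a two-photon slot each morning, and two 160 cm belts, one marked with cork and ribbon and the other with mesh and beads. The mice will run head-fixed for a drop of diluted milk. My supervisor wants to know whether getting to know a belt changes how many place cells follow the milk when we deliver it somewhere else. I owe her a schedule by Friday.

Most people would train on cork, swap to mesh, and call the difference novelty. But mesh would also be environment number two, and no amount of running changes that. Coding in a second environment can turn largely goal-referenced and stay that way after equal training. So my schedule has to include a late test on the second belt, at the same lap count as the first. If the balance swings back, I favour novelty. If it holds, I favour history.

I can't presume the answer. The case for a lasting bias is narrow, and in virtual reality the shift can be small, with spatial coding intact. Nobody knows why labs disagree, so I need to look in our animals.

Half will begin on cork and half on mesh, with the milk at a fixed spot. I'll get the baseline before any swap, as I may never get it back. Then come the first-exposure test and the lap-matched test. The two trained belts stay separate in every figure. I'd like a fresh cohort per test so that no mouse has met a reward move before, but sixteen may not stretch that far. I will at least reserve controls for first-belt retests, to catch effects of time and repetition.

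Each test needs about 100 laps, an 80 cm move, and 100 more laps. Using only cells with dependable fields in both halves, I'll turn the peak change Δ into d = min(|Δ|, 160 − |Δ|). I also need a fixed-reward session, whose shift histogram gives w where it sinks to chance. Then d ≤ w means space-referenced, d ≥ 80 − w means goal-referenced, and the remainder are intermediate. Chance is 2w/160 for either referenced group.

I'll show each mouse's three fractions, cross-check with population-vector correlations between halves in belt and reward alignment, and map whether the goal fields bunch after the milk or fill the loop.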